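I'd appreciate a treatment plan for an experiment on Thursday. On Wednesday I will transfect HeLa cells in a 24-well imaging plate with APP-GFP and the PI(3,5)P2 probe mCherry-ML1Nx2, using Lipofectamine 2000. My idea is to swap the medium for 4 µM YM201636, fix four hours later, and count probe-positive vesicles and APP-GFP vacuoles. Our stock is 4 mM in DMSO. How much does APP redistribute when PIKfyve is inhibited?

The main addition I would make is a thorough wash before treatment. YM201636 is prone to precipitating in the presence of transfection reagents. That knowledge comes from bench experience rather than controlled testing, but it matters here because a partial dose can look convincing. Four hours at 4 µM nearly eliminates ML1Nx2-labelled vesicles, whereas a fortieth of that, 100 nM, already sends some APP-GFP into vacuoles. You could see redistribution and still underestimate it.

1. **Set up controls on Wednesday.** Alongside your transfected drug and vehicle wells, prepare two mock-transfected wells and one untransfected well.
2. **Prepare the treatments on Thursday.** Mix 10 µL of stock into fresh complete medium to a final 10 mL, giving 4 µM drug and 0.1% DMSO. Make matching vehicle medium. Neither should come into contact with transfection reagent.
3. **Wash at least three times with complete medium.** Remove the old medium first, and handle all wells alike. Do this even though a day will have passed. An advantage over a single swap is unproven, but this procedure works in transfected HeLa cells and takes only minutes.
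4. **Dose the plate.** Use one batch of drug medium for the experimental wells, one mock well and the untransfected well. The second mock well and your transfected vehicle wells receive DMSO medium.
5. **Look for precipitate.** Inspect after dosing and again before fixation. The mock vehicle well shows which particles come from the reagent. If deposits appear in the untransfected well, correct the stock, dilution or dose, because further washing will not help.
6. **Count vacuoles early.** Compare the dosed mock and untransfected wells while the response is still developing. Similar counts support similar delivery.

With no drug precipitate and comparable early counts, fix at four hours and quantify APP redistribution against the transfected vehicle wells.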